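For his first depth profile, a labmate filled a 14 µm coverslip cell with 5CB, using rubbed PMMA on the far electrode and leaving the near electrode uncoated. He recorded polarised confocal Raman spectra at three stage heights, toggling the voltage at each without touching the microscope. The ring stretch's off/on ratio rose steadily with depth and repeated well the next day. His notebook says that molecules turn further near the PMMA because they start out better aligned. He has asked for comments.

The trend is repeatable, but an optical effect would repeat just as well. A stationary stage does not guarantee a stationary focus. The voltage changes the liquid crystal's refractive index, so the two spectra in each pair sample differently placed and shaped volumes. This effect varies with depth and could produce most of his slope.

He should return to the spectra polarised along the rubbing direction and extract the ring stretch at 1605 cm⁻¹ (S) and the band at 625 cm⁻¹ (N). A polarisation sweep on a uniform, untwisted cell should first confirm that only S varies. He can then divide each raw ratio by N_off/N_on, giving R = (S_off/N_off)/(S_on/N_on), with error bars that include the noise in N.

A slope remaining in R supports unequal reorientation. A slope that flattens was optical, though a thin anchored layer could still lie below his resolution. His idea about starting alignment needs its own test, using S_off/N_off across depths, and may be true without explaining the trend. If he did not record 625 cm⁻¹, he must remeasure or leave the question open.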